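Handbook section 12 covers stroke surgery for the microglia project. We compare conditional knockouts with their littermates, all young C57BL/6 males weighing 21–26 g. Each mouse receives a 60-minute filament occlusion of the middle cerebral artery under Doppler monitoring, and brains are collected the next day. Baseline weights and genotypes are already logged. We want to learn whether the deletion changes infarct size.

1. Leave the common carotid open, entering through the external carotid stump. In about half of these mice it feeds the posterior cerebral artery, so the customary closure can roughly double lesions by infarcting the hippocampus and thalamus.
2. Tie the pterygopalatine artery until reperfusion, because its collateral flow makes infarcts inconsistent.
3. Choose a 1.5 mm filament coating, since longer ones can cover the posterior artery's origin.
4. Examine posterior slices in your first animals. Doppler misses this territory, and the evidence for these precautions is limited and differs among laboratories.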